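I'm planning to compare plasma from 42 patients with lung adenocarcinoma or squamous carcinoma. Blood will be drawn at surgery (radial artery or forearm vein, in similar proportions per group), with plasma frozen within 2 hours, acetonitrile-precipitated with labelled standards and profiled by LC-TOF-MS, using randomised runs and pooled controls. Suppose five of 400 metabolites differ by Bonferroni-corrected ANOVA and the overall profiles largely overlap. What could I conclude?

The sampling site deserves a look first, because forearm tissue changes the blood passing through it. In fasting patients, arterial and venous levels differ by roughly a few percent for glucose and tens of percent for lactate and some amino acids, with a few metabolites shifting more. However, bias between your groups is that shift multiplied by the imbalance in sites. A 30% shift with a ten-percentage-point imbalance gives only about 3%. By comparison, with about 21 patients per group and a threshold of 0.000125, a hit needs a difference of about 1.3 standard deviations, or roughly 40 to 65% for typical between-patient variation of 30 to 50%. Mixed sites will add noise for some metabolites, but are very unlikely to create your hits.

Blood cells also keep metabolising until separation. At room temperature, glucose falls by roughly 5 to 7% per hour, so it will not run out, while lactate and hypoxanthine can rise considerably. This could hide differences in labile compounds, but creating one would require systematically different handling by histology, which nothing in your plan suggests.

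The patients themselves may also differ, since squamous carcinoma is more closely associated with heavy smoking and male sex. Smoking would need to explain a large shift, which is plausible for a compound such as cotinine but less so for most endogenous metabolites. Identifying the five and checking them against clinical records will help here.

You could conclude that the two groups have broadly similar measured plasma profiles, with five metabolites associated with histology in this cohort. Those are unlikely to be chance findings, since Bonferroni correction limits the probability of any false positive to 5%. The overlap is consistent with five real differences among 400, and smaller differences could have been missed. Report them as candidate subtype markers, with tumour origin and diagnostic value still to be established.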